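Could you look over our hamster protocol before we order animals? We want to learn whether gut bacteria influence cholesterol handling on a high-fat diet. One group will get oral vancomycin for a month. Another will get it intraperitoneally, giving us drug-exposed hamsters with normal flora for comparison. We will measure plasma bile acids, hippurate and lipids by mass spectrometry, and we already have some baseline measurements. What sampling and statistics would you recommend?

First establish whether the injected hamsters really keep normal bacterial activity. Repeated intraperitoneal vancomycin can reduce secondary bile acids and hippurate in rats, mimicking oral treatment despite mainly urinary elimination. If hamsters behave similarly, your comparison could hide a real bacterial effect. The rat evidence is modest, so verify it in your species.

1. Include a vehicle group for each route and an untreated group. Choose numbers from your baseline variance, because bile acids vary enormously between animals.
2. Collect plasma and feces on days 7, 14 and 28, keeping fasting and clock time constant. Measure fecal drug and microbiota in both treated groups.
3. Analyze log10(value / same-day untreated median), using treatment and day as fixed effects and hamster as a random effect. Cluster the drug-versus-vehicle t-values of responding metabolites with Ward's method.
4. If the routes look alike and several secondary bile acids stay low, abandon the injected group as your systemic reference.
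5. Check kidney injury markers before interpreting hippurate, which also reflects host conjugation. Rising taurine-conjugated primary bile acids would point more specifically to gut exposure, but do not take steady levels as reassurance.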